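An immunologist would naturally assume that irradiating mice and replacing their marrow changes only their blood cells. Yet irradiated hosts lacking the enzyme iNOS can also fail to trap lymphocytes in inflamed lymph nodes, possibly because vessels dilate poorly. Too few T cells arrive, and the shortage is read as weak proliferation.

An intervention can thus remove more than was intended, and treating both groups identically gives no protection when only one suffers the extra loss. Consider a bacterial case.

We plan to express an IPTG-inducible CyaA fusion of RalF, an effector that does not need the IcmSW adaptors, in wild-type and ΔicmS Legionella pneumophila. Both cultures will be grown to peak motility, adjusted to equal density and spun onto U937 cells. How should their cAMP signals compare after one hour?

The deletion, like irradiation, has one intended target, while the readout also depends on delivery machinery that is presumed intact. The mechanisms are unrelated, and here the extra loss is known. As ΔicmS cells enter stationary phase, they degrade DotL, the secretion system's coupling protein. Motile cultures have reached that stage, so expect less cAMP from the mutant, falsely suggesting that RalF needs adaptors.

Matching growth phase is therefore insufficient. Unlike the trapping defect, though, this one has a known window of escape, because Dot/Icm is functional before DotL declines. Locate the decline by hourly immunoblots. Add IPTG in early exponential phase, induce for about 2.5 hours, and harvest both strains in late exponential phase. After subtracting a secretion-deficient strain's background, the mutant-to-wild-type ratio for RalF should then be near one.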